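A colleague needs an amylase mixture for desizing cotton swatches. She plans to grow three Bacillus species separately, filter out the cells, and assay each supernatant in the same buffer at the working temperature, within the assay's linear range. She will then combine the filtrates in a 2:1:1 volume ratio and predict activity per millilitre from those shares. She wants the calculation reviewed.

The calculation is sound. Weighting causes trouble when monoculture activity per cell is multiplied by counts in a growing coculture, because amylase output in these bacteria is not proportional to final cell number.

Here the cells are removed before anything is combined. The enzyme has already been made, each filtrate brings a known share of it, and the rates add. Nothing is inferred from a count. She should calculate activity per millilitre as 0.5A + 0.25B + 0.25C, using the three filtrates' activities per millilitre, and prepare the mixture as planned.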